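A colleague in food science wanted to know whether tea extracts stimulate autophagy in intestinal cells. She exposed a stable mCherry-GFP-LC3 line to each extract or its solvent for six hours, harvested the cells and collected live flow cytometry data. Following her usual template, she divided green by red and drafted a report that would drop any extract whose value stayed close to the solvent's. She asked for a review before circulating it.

The exclusions are premature. Digestion of mCherry can nearly match GFP quenching at this time, so an unchanged ratio may conceal an active extract. She should rerun the extracts with identically treated cells expressing mCherry-GFP without LC3, to correct for nonspecific fluorescence changes. For each colour, she should calculate 1 − [(extract/solvent in LC3 cells) / (extract/solvent in control cells)]. The green result measures autolysosome formation, and the red result measures degradation. Early red loss is not seen in every lab, so she should check for it under starvation and confirm that bafilomycin largely prevents it.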